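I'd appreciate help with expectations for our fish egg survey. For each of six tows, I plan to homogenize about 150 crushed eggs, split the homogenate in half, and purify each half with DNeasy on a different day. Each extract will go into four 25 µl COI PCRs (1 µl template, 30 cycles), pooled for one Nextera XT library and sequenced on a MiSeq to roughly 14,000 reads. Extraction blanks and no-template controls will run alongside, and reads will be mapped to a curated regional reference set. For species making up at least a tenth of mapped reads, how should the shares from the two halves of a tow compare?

Let's follow a COI molecule out of its egg. Homogenization releases it, free or inside a mitochondrion or tissue fragment, among huge numbers of other copies. Could it travel in a clump that lands in just one half? That would matter if whole embryos survived, but thorough crushing and mixing should give both halves nearly the same population.

Next our molecule may wait for the second extraction day. In warm, untreated homogenate, nucleases would attack it, but frozen or held in lysis buffer it stays amplifiable. To shift the shares, damage would also have to favour some species substantially, which is unlikely with ordinary storage. The column then binds it without regard to species.

Now it has to get into a PCR. We sample only 4 µl in total, but eggs are rich in mitochondrial DNA, so a major species should contribute thousands of templates or far more. Pooling four reactions smooths early amplification luck. Our molecule may match the primers poorly, but its twin in the other half has the same handicap. Finally, at 14,000 reads, counting error is roughly 0.3 to 0.4 percentage points, somewhat more if many reads fail to map.

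We should therefore expect the halves to agree closely, with the same dominant species and shares usually within a few percentage points. A species at 30% in one might be roughly 27 to 33% in the other, and only near ties should swap rank. That shows repeatability of read shares, which need not equal shares of eggs.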